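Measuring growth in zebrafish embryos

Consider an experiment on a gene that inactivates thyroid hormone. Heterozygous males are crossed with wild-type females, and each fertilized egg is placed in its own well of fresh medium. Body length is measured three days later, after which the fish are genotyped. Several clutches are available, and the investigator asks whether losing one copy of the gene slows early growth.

Wild-type siblings are the appropriate controls. In mammals, a comparable mutation can act in the uterus or placenta and affect an entire litter, making separate wild-type matings necessary. These fish, however, receive their yolk from wild-type mothers and develop alone. Neither a mutant mother nor a mutant neighbor can alter their hormone exposure.

Measure length blind to genotype, then fit genotype as a fixed effect and clutch as a random effect. Report the heterozygote minus wild-type difference and its confidence interval. No additional cross is required.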